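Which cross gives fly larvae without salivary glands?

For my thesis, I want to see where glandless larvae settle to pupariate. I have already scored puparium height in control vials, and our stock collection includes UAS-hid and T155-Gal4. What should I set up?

Most people would cross those two stocks, but expect no surviving larvae. AB1, C147 and 34B fail likewise, probably because Hid also reaches vital organs.

Pair UAS-hid with GawB-derived hsp70-Gal4 instead, and skip the heat shock. Its resting activity removes the glands, and larvae can still pupariate if you provide fresh yeast paste and keep it wet. Use 25°C throughout. At 30°C or above, you risk expression everywhere.

Survival hasn't been quantified, so try a few vials first, adding UAS-nuclear-GFP to check that the glands are gone.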